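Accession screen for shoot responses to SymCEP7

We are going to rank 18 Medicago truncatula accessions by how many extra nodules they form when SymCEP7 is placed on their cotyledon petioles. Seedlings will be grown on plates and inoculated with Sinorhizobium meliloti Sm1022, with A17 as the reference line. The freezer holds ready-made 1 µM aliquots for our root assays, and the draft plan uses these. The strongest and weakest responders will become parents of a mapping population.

Dilute the root aliquots a hundredfold and run the screen at 10 nM. In plate-grown Medicago, the 1 µM that adds nodules when given to roots reduces their number when given to petioles. An undiluted screen could therefore lead us to discard good responders and cross the wrong parents.

1. Pour 50 ml of nitrogen-free Fåhraeus agar per 150 mm plate, set at a 15° slope. Nitrogen is omitted because it suppresses nodulation.
2. Raise about 24 seedlings per accession per treatment at 23°C under 16-hour days. Keep shoots from touching the agar, so that droplets do not drain into it.
3. Add 0.5 ml of 1 µM SymCEP7 (over 95% pure) to 49.5 ml of sterile water, and filter sterilize. Do not stop at a tenfold dilution. The promoting range on petioles is 10 pM to 10 nM, and 100 nM does nothing detectable.
4. Give four-day-old seedlings 10 µl on the cotyledon petioles. Give a matching set from every accession water, since accessions can differ in nodule number without any peptide.
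5. Inoculate the roots straight afterward with 500 µl of Sm1022 at an OD600 of 0.01. Shoots need no pretreatment, but dosing should be under way by inoculation. Split a large screen into batches so that no plate waits until the next day for its peptide.
6. Refill droplets to 10 µl on each of the next five days to maintain exposure.
7. If a batch includes a root treatment to confirm peptide activity, use 500 µl of an undiluted aliquot on A17 roots, and expect to need about 48 hours of pretreatment. The 10 nM shoot solution is too weak to give a detectable increase by that route.
8. Count nodules 14 days after inoculation in every batch, so that counts are comparable. Rank accessions by the difference between their 10 nM and water means, and select the parents from that ranking.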